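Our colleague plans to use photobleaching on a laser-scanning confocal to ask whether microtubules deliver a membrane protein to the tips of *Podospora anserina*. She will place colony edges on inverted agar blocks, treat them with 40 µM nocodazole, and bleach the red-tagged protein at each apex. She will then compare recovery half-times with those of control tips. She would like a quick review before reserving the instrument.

The usual approach is to trust a familiar dose and read unchanged recovery as independence from microtubules. Its flaw is that the microtubules may never have left, which a bleaching curve cannot reveal. In this fungus and mount, bundles remain at concentrations up to 175 µM, although 350 µM swiftly removes almost all of them. This is a qualitative comparison, and not every lab gets the same result, so she should check it herself.

She should add β-tubulin-GFP to the strain and test about 30, 100, 175 and 350 µM in her own mount. Shallow and deep hyphae both need viewing, at once and after 15 to 30 minutes. Controls should receive matching DMSO, about 1.2% at the top dose from a 30 mM stock. Before each bleach, she should confirm that the treated cell's tubulin signal has become diffuse, and log any cell she rejects.

I recommend proceeding at the lowest dose that clears bundles. If that is 350 µM, which is not known to be harmless, she should include a washout control.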